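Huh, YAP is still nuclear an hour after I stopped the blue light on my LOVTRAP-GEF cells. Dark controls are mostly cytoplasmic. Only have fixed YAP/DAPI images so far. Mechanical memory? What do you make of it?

I wouldn't call it memory yet. Ordinary lag is likelier, since actin tension and then YAP must relax after the GEF is recaptured. The GEF could also still be free, through stray light, too little anchor, a slow LOV2 variant or aggregation of plain TOM20-LOV2, which can release normally yet recapture poorly.

Fix matched dishes before light and at 0, 15, 60, 180 and 360 minutes afterwards, under red light and at equal density. Image the GEF's tag, mitochondria, phalloidin and YAP, and include illuminated cells lacking the GEF to catch light stress. Score cells individually, since only some may recapture.

Diffuse GEF means the trap needs fixing first. If the anchor aggregates, inserting moxBFP flanked by coiled-coil linkers between TOM20 and LOV2 may help. Recaptured GEF with lingering stress fibres and gradually falling YAP means lag. If YAP stays nuclear for hours after recapture, memory becomes plausible, and adding 10 µM Y-27632 at lights-off will test whether it needs continued contractility.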